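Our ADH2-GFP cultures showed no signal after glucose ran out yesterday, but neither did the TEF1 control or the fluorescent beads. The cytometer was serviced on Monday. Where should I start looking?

Start with the cytometer, because blank beads can't be explained by your yeast. Most likely the service changed the settings or configuration. Run fresh beads ungated, triggering on forward scatter.

If scatter looks normal, check that the 488 nm laser is on, the GFP detector voltage is restored, and the right filter (about 530/30) is fitted and assigned. If those are correct, ask the engineer to check alignment and laser delay. If there are no events, check the laser, lower the threshold, confirm sheath flow and prime to clear bubbles.

Run the instrument's QC and send any failure to the service company. Meanwhile, check both cultures under a fluorescence microscope. GFP is stable, so refrigerate some cells in PBS to rerun once the beads and TEF1 control read properly.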